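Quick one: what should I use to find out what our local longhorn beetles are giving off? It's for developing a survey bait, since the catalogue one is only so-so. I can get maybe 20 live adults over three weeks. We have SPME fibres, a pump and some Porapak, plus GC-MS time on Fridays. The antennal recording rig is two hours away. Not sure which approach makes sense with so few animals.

Use the pump and Porapak. Aeration leaves the beetles alive and gives you an extract that can wait for Friday and travel to the antennal rig. SPME is a useful backup for a quick look, but each sample gives only one run.

1. Hold beetles singly in glass jars with a mesh perch and sugar water, under natural light. Start with both sexes. Males usually produce the attractant in Cerambycinae, Lamiinae and Spondylidinae, and females in Prioninae and Lepturinae.
2. Draw charcoal-filtered air at about 0.5 litres per minute through each jar and 150 to 200 mg of solvent-washed Porapak for 24 hours. Run a blank alongside, and collect repeatedly from each beetle.
3. Elute with 0.5 to 1 mL of dichloromethane, add an internal standard and freeze in two portions.
4. Look for recurring peaks specific to one sex. Keep the inlet cool, because some longhorn pheromones rearrange with heat. If nothing appears, add host twigs, with a twig control, and collect for three days.
5. Make one trip to the rig with your best extracts, saving four to six lively beetles for it.
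6. Confirm candidates against standards, including chirality, and field test them against the catalogue lure and a blank. Build the blend from what your beetles emit, since a catalogue recipe may not suit the local population. If they make little or none of its main ingredient, test your blend with and without it, holding any host volatiles constant.

Meanwhile, coat your traps with Fluon and try adding ethanol or host volatiles, which may rescue the existing bait.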